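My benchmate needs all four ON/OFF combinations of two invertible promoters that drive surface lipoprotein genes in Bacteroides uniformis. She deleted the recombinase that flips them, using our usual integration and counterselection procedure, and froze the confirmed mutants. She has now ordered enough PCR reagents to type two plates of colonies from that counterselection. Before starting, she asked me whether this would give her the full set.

Put the recombinase back into one mutant on a replicating plasmid, then cure the plasmid. Her colonies probably share the original culture's dominant orientations, so typing more will mostly find duplicates. Expression from a plasmid can erase that skew, and curing freezes the new combinations. She should grow under selection until PCR shows plenty of both orientations at each promoter, passage several cultures without antibiotic, and type the sensitive colonies, confirming plasmid loss by PCR. Evidence for the rebalancing comes from only one recombinase, so the check before curing matters.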